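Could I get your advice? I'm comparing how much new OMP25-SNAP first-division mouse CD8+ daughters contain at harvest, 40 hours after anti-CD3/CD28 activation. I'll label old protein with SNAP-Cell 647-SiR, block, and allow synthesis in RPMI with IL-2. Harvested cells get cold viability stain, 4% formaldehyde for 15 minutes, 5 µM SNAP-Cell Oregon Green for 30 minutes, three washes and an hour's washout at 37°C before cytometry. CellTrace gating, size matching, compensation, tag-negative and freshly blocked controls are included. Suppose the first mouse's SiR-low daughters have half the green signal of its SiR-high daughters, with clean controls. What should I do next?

The step I'd look at hardest is labelling after formaldehyde, since fixation can inactivate some SNAP and change how readily dye enters cells. The tag generally retains useful activity after a short fixation like yours, however, and both daughter populations are fixed and stained in the same tube. Losing a common fraction of sites would dim both without changing their ratio. Nothing here suggests a twofold selective loss in size-matched cells, and 5 µM substrate for 30 minutes is generous labelling.

The two dyes also share the mitochondrial surface, where SiR could accept energy from Oregon Green. Their spectral overlap is modest, though, and quenching would lower green in the SiR-high cells, the opposite of your result. Spillover or nonspecific dye retention in cells with more mitochondria could make the colours rise together, but compensation and your clean tag-negative and freshly blocked controls address those possibilities.

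The block could mislead you in two ways. Old protein that escaped it would turn green and track SiR, which your freshly blocked sample would reveal. Lingering blocker could instead consume some newly made tag, but that mainly shortens the effective synthesis window, and a small permeant compound has no obvious reason to persist selectively in SiR-low daughters.

Finally, green protein could have been made before division and inherited unequally, or made and degraded at different rates afterwards. That would matter if you were claiming a difference in synthesis rate. You are asking how much new protein the daughters contain at harvest, and all of those routes legitimately contribute to that amount.

I'm reasonably confident that you would be seeing a real difference in this animal, leaving its reproducibility as the open question. Repeat the protocol unchanged in several more mice, with the same gates and controls, and calculate one SiR-low to SiR-high green ratio per mouse. If the ratios agree, report that SiR-low daughters contain about half as much new OMP25-SNAP at 40 hours.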